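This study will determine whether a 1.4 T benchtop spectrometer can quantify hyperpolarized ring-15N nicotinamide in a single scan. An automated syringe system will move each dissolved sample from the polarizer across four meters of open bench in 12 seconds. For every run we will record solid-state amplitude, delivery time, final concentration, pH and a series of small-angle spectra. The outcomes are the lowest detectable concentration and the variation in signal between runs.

The primary analysis will use samples delivered at a measured pH of 12–13. The solvent will be light water with 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13, and samples will be read without neutralization. Conventional neutral buffer would lose about 99% of the polarization crossing the bench, making the detector appear insensitive.

We will not pool mildly alkaline runs with these, because relaxation continues to slow many pH units above the pKa. No guide magnet or protective additive is planned. D2O is excluded because it does not prevent the neutral loss and worsens both polarization and T1 under basic conditions.

First-scan integrals will be normalized to solid-state amplitude per mole and regressed on concentration. Lifetimes will be corrected by 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR is the repetition time.

Because the evidence is sparse and inconsistent across laboratories, the operator will first check survival at pH 7, 9 and 13 with matched delivery times.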